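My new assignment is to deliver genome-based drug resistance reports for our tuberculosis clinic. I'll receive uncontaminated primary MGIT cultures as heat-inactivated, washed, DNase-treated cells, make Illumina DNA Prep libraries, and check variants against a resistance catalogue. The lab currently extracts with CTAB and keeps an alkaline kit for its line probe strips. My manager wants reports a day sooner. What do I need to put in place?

First I must get DNA that sequences well, and prove it against CTAB, because I can't call resistance in genes I haven't covered. Our strip kit, GenoLyse, is the natural candidate. I might have dismissed it because tagmentation needs double-stranded DNA, but with clean-up it maps about as well as CTAB and skips the overnight steps.

I'll use cells from 5 mL, give them 10 minutes at 95°C, precipitate with sodium acetate and ethanol, and clean with an equal volume of AMPure XP. Libraries get 10 PCR cycles. I won't trim steps, since nobody has established which can go. Nor will I substitute Xpert buffer when stocks run low, as those extracts fail library preparation even with abundant DNA.

The evidence is thin, so I'll extract a few cultures both ways, including a low-yield one. If the 615 bp pncA PCR gives no band, I'll troubleshoot. If it gives one, I'll still sequence, because amplifiable DNA can map badly. Reports will move to GenoLyse only once its mapping and depth per read are comparable to CTAB's or better.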